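A hasty reader would say that zinc has nothing to do with the sterility of wheat lacking the storage transporter MTP1, since the plants set no grain with or without a supplement. Yet zinc is the cause. Ordinary compost holds enough to poison their flowers, and a very low zinc feed in sand and perlite restores seed.

Maltose-binding protein, which closes around its sugar, can mislead in a similar way. Purified from mammalian cells, it may ignore added maltose, probably because a host molecule already holds it shut. In the wheat, and probably in the protein, the control has had the treatment or its equivalent before the experimenter arrives.

Now try a problem from radiation biology.

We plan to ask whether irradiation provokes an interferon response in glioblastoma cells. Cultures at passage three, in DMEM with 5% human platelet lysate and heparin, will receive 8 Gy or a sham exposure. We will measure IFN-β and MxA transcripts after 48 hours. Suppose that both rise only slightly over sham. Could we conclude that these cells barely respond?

Both groups sit in a complex biological supplement, and whenever the surroundings supply a stimulus, adding more understates its importance. The lysate is our compost, and the sham culture is our supposedly open protein. We could dismiss a real radiation response because we divided it by an inflated baseline.

Platelet lysate can itself activate type I interferon signalling in glioblastoma cells, raising phospho-IRF3, IFN-β and MxA. Unlike the wheat's feed, it has no established low dose to retreat to, since signalling persists at 2.5%. Move some cells into 10% fetal bovine serum for two or three passages, a starting guess for recovery. Compare unirradiated cultures in serum, serum plus heparin, and lysate, expressing every value against serum alone. Once the serum baseline is low and stable, and transfected poly(I:C) induces IFN-β, repeat the irradiation in serum.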